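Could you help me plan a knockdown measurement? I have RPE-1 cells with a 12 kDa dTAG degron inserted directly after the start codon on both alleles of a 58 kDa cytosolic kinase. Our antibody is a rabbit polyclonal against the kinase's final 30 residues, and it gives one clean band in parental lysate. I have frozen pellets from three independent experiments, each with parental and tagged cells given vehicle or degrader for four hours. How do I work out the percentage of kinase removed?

A standard quantitative blot with your polyclonal will do. A serum against a short tail can lose its binding when a tag is fused to that same end, for instance if it needs the free terminal carboxyl group. Your degron is at the N terminus, so the tail and its free end are just as they are in the native kinase. You have no reason to buy another antibody.

1. Lyse all the pellets in the same buffer with protease inhibitors, measure total protein, and denature equal amounts in SDS sample buffer.
2. Run the four samples from each experiment on one gel, so that the lanes you compare share a transfer and an exposure. The parental pair shows whether the compound affects the kinase without its degron.
3. On that gel, include twofold dilutions of vehicle-treated tagged lysate, from a full load down to 1/32. These give the linear range and the detection limit.
4. Transfer, record a total-protein stain, probe with your polyclonal, and image without saturating the bands.
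5. Locate the fusion near 70 kDa in the vehicle-treated tagged lane and the native kinase at 58 kDa in the parental lanes. Note any native-sized or smaller bands in tagged cells, because protein lacking the degron can survive treatment.
6. Subtract local background from each fusion band and divide by the total-protein signal for its lane.
7. Calculate the percentage removed as 100 × [1 − (degrader signal / vehicle signal)], using the tagged samples. Do this separately for each experiment, and report all three values with their mean.

If the treated band is too faint to measure, give a bound based on your dilutions. For example, if 1/16 were the lowest load you could reliably detect, an undetectable band would mean that more than about 94% had been removed.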